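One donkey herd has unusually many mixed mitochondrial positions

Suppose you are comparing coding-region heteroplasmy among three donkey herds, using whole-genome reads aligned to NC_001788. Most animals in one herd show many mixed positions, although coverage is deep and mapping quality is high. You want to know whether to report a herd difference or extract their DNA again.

The first thing to address is maternal ancestry. Donkey reads give far more mixed sites against the other mitochondrial clade's reference than against their own, even with deep coverage and strict filters. NC_001788 belongs to Clade B, so it inflates counts in a herd rich in Clade A.

Assign every animal to a clade using a tree of coding-region consensuses. Remap Clade A animals to MK982180 with unchanged settings, which largely removes the false clade difference. Hold off on new extractions, recount sites with a minor-base frequency of at least 0.15, and compare the herds using each animal's own-clade count.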